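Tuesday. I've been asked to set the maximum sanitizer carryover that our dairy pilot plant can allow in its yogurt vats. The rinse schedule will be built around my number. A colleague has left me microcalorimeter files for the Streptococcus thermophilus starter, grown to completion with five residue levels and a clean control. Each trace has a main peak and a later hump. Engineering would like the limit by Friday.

Most people would pick the highest residue that spares early growth. But our fermentations continue into later phases, and opposing changes in maximal rate and affinity can hide in that slope.

I'll plot power P against cumulative heat H and fit P = r0·H·(H0 − H)/(H0 − H + Hf) per phase, obtaining maximal rate r0, exhaustion heat H0 and half-saturation constant Hf. Then I'll compute x = Hf,clean/(Hf,clean + Hf,residue) and y = x·r0,residue/r0,clean.

My limit must keep every phase near (0.5, 0.5). This approach is lightly tested, so I'll confirm it by checking vat acidification.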